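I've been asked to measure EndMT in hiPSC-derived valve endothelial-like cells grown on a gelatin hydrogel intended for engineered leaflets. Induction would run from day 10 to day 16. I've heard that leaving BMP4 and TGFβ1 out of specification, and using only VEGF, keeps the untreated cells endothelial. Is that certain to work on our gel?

No. It gives largely stable cells in one line on Matrigel, but on gelatin it's unsettled. The hazard is real: three-factor monolayers can appear endothelial on day 10 and go mesenchymal unprompted by day 16. Outcomes vary among labs, so I'd retain any established recipe whose markers lasted.

Having none, I'll take cells through Wnt3a/BMP4 and FGF2/BMP4 in E6, then use 100 ng/mL VEGF alone for specification and controls. I'll stain untreated gels on both days, and start the main experiment once PECAM1 and NFATC1 persist with little ACTA2.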